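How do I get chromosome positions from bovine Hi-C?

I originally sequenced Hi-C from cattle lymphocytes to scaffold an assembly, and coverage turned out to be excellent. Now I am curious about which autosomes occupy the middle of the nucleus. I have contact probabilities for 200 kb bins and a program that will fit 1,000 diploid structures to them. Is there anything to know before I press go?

Check where the program stops accepting trans contacts, meaning those between chromosomes. You want a minimum probability near 0.002, set independently of the cis minimum.

People often round anything under 1% down to nothing. After all, a pair at 0.003 touches in only three of your thousand structures. However, a genome has an enormous number of such pairs, and between them they carry much of the information about who sits in the middle. You lose too many even at 0.008, and the chromosomes can look nicely folded while sitting in the wrong places.

Step down from high probabilities, letting contact assignment and coordinate fitting alternate until they converge each time. An excellent violation score halfway down tells you nothing about the pairs still waiting. Do a few independent runs as well. If the last steps shift radial profiles beyond the run-to-run scatter, your answer remains sensitive to the minimum.

Be aware that 0.002 is a simulation-based guide for this bin size and population, and it is unproven for noisy libraries or other programs. Chromosome painting of a few autosomes would give you an independent test.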